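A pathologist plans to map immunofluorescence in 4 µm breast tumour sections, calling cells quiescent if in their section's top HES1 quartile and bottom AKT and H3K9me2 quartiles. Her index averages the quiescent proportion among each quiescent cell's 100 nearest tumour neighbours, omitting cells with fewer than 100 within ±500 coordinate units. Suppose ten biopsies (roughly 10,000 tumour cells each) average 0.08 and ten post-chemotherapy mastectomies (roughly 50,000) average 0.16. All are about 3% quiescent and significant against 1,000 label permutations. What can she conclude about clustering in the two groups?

The index is a proportion among a fixed 100 neighbours, so random labelling gives about the overall quiescent fraction, here 0.03. Could five times as many cells inflate it? Extra cells improve precision but leave that baseline unchanged, and even a biopsy supplies roughly 300 quiescent cells, each with a neighbourhood covering only 1% of its tumour cells.

She can conclude that quiescent cells cluster in both groups, and more strongly in these mastectomies, at about 5.3 times chance against 2.7 times in the biopsies. The permutations establish clustering within sections, so she should test the group difference using one index per patient and report it as an association with post-chemotherapy specimens.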